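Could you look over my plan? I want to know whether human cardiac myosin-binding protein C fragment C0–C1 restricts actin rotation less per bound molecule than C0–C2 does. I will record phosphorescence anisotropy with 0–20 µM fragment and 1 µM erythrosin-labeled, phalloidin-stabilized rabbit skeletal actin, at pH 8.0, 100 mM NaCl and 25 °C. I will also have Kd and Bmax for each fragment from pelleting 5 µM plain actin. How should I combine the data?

Measure both fragments' binding again in the anisotropy mixture itself, and use those occupancies for the comparison. Under your optical conditions, C0–C1 binds at about half the level predicted from 5 µM plain actin, whereas C0–C2 follows its prediction below 10 µM. Nobody knows why. Your constants would make each bound C0–C1 look half as effective as it is, which could create the very difference you are looking for.

Set up 200 µl spins with 1 µM labeled, stabilized actin, in the same buffer at 25 °C. Each tube then holds as much actin as 40 µl at 5 µM, so the pellets stay measurable. Cover the full 0–20 µM range for both fragments, and quantify moles of fragment bound per mole of pelleted actin. Plot the anisotropy change against that ratio.

Lay the predicted binding curves over the measured ones to see where they part. Don't simply halve the C0–C1 prediction, because the gap is only approximate. Compare the two fragments at equal measured occupancy.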